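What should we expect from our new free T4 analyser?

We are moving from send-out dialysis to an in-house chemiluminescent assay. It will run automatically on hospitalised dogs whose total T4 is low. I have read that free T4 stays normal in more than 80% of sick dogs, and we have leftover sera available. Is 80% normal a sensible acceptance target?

Best answer: Low free T4 clusters in dogs whose total T4 is also low. Your automatic rule selects exactly those dogs, so a percentage drawn from every sick patient overstates what to expect, and a sound analyser could miss your target.

Even dialysis may return normal values in as few as four in ten such euthyroid dogs, or in almost all of them. Nobody has pinned down why laboratories differ so much, and that thinly supported range may not fit your instrument. Build a local benchmark instead.

First, ask your send-out laboratory for its results in sick euthyroid dogs with low total T4, using its current kit and reference interval. Then test one admission aliquot per dog by both methods, thawing only once. Give each method's proportion normal with an exact binomial interval, and report classification agreement as well as Bland-Altman limits. A tiny average bias can hide many conflicting classifications.

Do not automatically side with dialysis. Establish which dogs were euthyroid by repeating thyroid tests once they have recovered, two to four weeks after going home.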